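How far off is "off"? Cell biologists use a plant hormone receptor that has been remodelled to obey a synthetic chemical. Given plenty of the original hormone, it nevertheless responds a little, probably because the binding site has not wholly lost its former preference. One switch then trips another.

Circuit designers meet a similar surprise in bacteria. Genes driven by the powerful T7 polymerase keep producing under as much repressor as can make any difference, and produce more as polymerase rises. Models that assume silence promise tighter control than the cells deliver.

Each intervention leaves a remnant, which a strong enough input makes conspicuous.

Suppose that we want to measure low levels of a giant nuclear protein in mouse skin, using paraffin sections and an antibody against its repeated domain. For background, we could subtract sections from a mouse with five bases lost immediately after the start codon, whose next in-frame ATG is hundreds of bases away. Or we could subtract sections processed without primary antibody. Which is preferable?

The mutant looks more rigorous, but like the receptor and the repressed gene, it has only been tampered with. Here the magnification comes from detection, since many antibodies can gather on each surviving molecule. Subtracting that signal would push every estimate down and could make weakly expressing cells seem empty.

Choose the sections without primary antibody for now, recognising that they cannot reveal off-target binding by that antibody. A start-codon frameshift can leave up to roughly 10% of normal protein, probably because translation begins further along. The evidence is limited to one protein, but the remainder can persist despite numerous out-of-frame ATGs and go unseen by discovery mass spectrometry. If the mouse stains only faintly, describe it as having strongly reduced expression, and report that staining as possible protein. To settle the matter, stain it beside wild type and an independent null with no transcript, and accept it as a blank only if it matches the null across replicates.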